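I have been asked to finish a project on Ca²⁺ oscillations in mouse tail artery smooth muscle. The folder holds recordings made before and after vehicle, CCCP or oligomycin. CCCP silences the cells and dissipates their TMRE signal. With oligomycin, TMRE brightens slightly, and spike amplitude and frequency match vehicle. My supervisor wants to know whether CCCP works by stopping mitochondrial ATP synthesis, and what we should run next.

I should read the oligomycin control at face value: blocking the synthase spares the oscillations, so lost mitochondrial ATP synthesis is unlikely to explain CCCP's effect. The brighter TMRE signal suggests that oligomycin reached its target.

I would need more controls if oligomycin had inhibited too. It can raise reactive oxygen species, which can suppress oscillations and pass for an ATP shortage. That finding varies between laboratories, so I would then check it here with a mitochondrial antioxidant and oxidant measurements. But these recordings contain no oligomycin inhibition for an antioxidant to relieve.

I will therefore do the ordinary analysis, calculating 1 − after/before for amplitude and frequency, averaging within each animal, and comparing each drug with vehicle.

Next I will add 1 µM CCCP after 20 minutes in 1 µM oligomycin. Depolarized mitochondria can consume ATP by running the synthase backwards, and oligomycin prevents this. If CCCP still silences the cells, depolarization itself is the likelier cause. My report will state that we have not measured ATP.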